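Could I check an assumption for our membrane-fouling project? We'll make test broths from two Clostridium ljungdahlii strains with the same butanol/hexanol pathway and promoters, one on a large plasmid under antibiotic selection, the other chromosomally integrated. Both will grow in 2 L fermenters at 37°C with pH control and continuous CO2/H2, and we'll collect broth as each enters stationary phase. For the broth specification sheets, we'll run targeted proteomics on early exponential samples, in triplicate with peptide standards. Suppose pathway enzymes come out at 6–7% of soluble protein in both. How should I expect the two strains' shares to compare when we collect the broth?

An early exponential sample shows that both constructs can support the same expression, but it largely reflects protein and plasmids inherited from the seed culture. Carrying that figure forward assumes that the same fraction of cells still holds the pathway at harvest.

Several things will change along the way. Gas transfer becomes limiting, growth slows and promoter activity may fall, but with identical promoters and conditions, that should move both strains in the same direction. Butanol and hexanol can stress membranes, although titres on CO2/H2 are likely to be modest, and similar enzyme levels give no initial reason for unequal stress. Plasmid copy number could rise as growth slows, but that helps only cells that still carry it.

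Retention is the difference I can't dismiss. Large plasmids are often inherited unreliably in clostridia, and an acetogen on CO2/H2 has very little ATP to spare, so shedding 6–7% of its soluble protein burden is a real advantage. We trust antibiotics to prevent this because they work in short cultures, whereas yours will probably run for days at 37°C in mildly acidic, strongly reducing medium. You haven't named the drug, but erythromycin decays in acid, and thiamphenicol is inactivated by the resistant cells themselves. Selection can therefore weaken just as most of the biomass is being made. Even sustained selection would tolerate deletions that remove the pathway and keep the marker. The integrated copy can mutate too, but it is not lost through segregation.

I would expect the integrated strain to have the larger share at collection, probably fairly near its early value, with the plasmid strain noticeably lower. I am reasonably confident of that direction, but much less sure of the gap, which depends on the replicon, antibiotic and number of generations. Because the early figure risks misdescribing your fouling broths, run the same targeted proteomics on cells from each harvest and put those values on the specification sheets.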